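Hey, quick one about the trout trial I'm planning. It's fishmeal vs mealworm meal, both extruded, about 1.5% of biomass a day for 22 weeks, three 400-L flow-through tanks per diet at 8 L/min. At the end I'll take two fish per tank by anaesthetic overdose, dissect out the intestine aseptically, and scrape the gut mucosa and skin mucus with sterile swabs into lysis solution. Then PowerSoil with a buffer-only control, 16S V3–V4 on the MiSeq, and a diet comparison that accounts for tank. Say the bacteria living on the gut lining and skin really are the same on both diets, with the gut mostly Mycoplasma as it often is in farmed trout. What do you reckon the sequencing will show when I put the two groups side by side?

The main thing I'd weigh is DNA from the feed. Extrusion kills most bacteria but leaves amplifiable DNA, and fishmeal and mealworm meal carry different sets of it, which your buffer control won't reveal. That can dominate samples of gut contents. You're sampling the lining, though, where an established Mycoplasma population should supply most of the bacterial template. Feed would have to rival that population to change the overall picture, which is unlikely unless you scrape up digesta or hit a poorly colonised fish. On the skin, feed DNA is heavily diluted, since your tanks receive a full volume of water every 50 minutes, and the incoming water is common to both diets.

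PowerSoil was also designed for microbe-rich soil, whereas your swabs will be mostly trout DNA and mucus. Wall-less Mycoplasma lyses readily, and swabbing straight into lysis solution retains its DNA, so you shouldn't lose it. Skin samples may give fewer useful reads and more host or reagent sequences. That adds noise, but shouldn't separate the diets if you mix the groups across extraction batches.

I'd expect the two groups to look much the same, with Mycoplasma-dominated, low-diversity guts, a distinct and more varied skin community, and overlapping diet groups on the ordination. Differences among fish and tanks will probably exceed any diet difference. A few minor taxa may follow the feed and nudge richness or presence–absence measures, so I wouldn't call those colonisers without checking. Sample both groups at the same interval after feeding, clear the digesta and rinse gently before swabbing, and sequence both feeds and some tank water so you can recognise those taxa.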